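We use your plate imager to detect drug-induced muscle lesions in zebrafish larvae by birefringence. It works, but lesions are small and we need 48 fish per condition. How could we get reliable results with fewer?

Your best option is probably to enlarge the lesions with a controlled swimming challenge, since drug-weakened fibers often tear only under load. Doubling the effect relative to its standard deviation cuts the required sample about fourfold.

1. After dosing, swim larvae in about 1% methylcellulose for 1 to 2 hours, then rinse and image. Choose the strongest challenge that leaves vehicle controls intact, and check that the drug doesn't suppress swimming.
2. Standardize orientation, usually the largest source of noise. Anesthetize larvae and lay them flat in agarose grooves at 45° to the crossed polarizers. Keep exposure fixed and below saturation.
3. Measure lesion area or the fraction of affected somites. Whole-trunk brightness dilutes small lesions, and yes/no scoring discards information.
4. Image each larva before and after the challenge, using its baseline as a covariate to reduce variation from size.
5. Stage-match larvae and spread each clutch across conditions and plate positions.

Pilot vehicle and a known damaging drug, with and without challenge, at about 12 fish each. Recalculate power from that and confirm on another clutch. A difference of one standard deviation needs about 17 per group for 80% power at p < 0.05.

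If lesions remain tiny, image at higher magnification, or use phalloidin on selected conditions to resolve individual damaged fibers.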